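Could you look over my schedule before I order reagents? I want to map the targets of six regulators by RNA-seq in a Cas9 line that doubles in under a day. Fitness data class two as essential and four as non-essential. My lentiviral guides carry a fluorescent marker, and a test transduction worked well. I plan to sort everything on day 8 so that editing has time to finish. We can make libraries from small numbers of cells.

The most valuable change is to bring the harvest forward, to day 2 for the essential pair and day 4 for the others. Even a non-essential regulator can produce a large response that is gone within a week, possibly because cells with working copies win out or knockouts compensate. Sorting prevents neither.

1. Verify the window first, because labs disagree about fading and stable proteins take longer to clear. Pilot days 2, 3, 4, 5 and 7, each with its own controls.
2. At every harvest, record frameshifts or protein loss, and normalise the marker-positive fraction to a culture lacking Cas9. Pick the first day with a reproducible signature, ahead of any dropout.
3. Expect small changes, since only some sorted cells will be null. Use three guides per gene, eight replicates of a few hundred cells, and both non-targeting and safe-locus cutting controls.
4. Call genes at FDR below 0.1 and absolute log2 fold change above 0.2. Confirm that changes correlate across guides, adjacent days and a fresh experiment.

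If you keep day 8, draw no negative conclusions from it alone.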